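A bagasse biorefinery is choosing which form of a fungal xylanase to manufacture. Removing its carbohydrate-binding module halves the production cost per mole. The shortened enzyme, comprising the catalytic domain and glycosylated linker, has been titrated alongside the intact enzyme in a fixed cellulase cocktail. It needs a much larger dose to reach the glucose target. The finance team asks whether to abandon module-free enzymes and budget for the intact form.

**Why is that decision premature?** The remaining linker may itself hinder hydrolysis, raising the required dose severalfold and hiding a cheaper option.

**What is missing?** The team should also make the linker-free domain in the same host, keeping a few residues after its last helix to protect stability.

**What settles the budget?** Titrate all three under plant conditions. If it also costs half as much, the bare domain wins when its equal-yield molar dose is under twice the intact enzyme's. Evidence for linker penalties is mixed, so measure before committing.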